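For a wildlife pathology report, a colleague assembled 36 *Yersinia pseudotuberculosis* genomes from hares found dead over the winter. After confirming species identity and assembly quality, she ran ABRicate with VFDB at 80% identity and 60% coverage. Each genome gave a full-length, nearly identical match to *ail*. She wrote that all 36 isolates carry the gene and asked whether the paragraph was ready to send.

The paragraph can go as written, with the database version and thresholds stated. This screen can miss every *ail* carrier in *Y. enterocolitica* while still finding other virulence genes, probably because the reference is too distant from that species' version. Negatives there need a known carrier of the same species as a control, followed by annotation. Her isolates are *Y. pseudotuberculosis*, whose *ail* the screen detects, and her close, full-length matches show that the reference fits. The ordinary reading holds, and no further analysis is needed.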